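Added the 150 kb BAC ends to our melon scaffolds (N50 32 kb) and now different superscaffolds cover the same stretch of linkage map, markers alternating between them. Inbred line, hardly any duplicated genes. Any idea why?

Your superscaffolds are probably interleaved. A 150 kb BAC jumps several 32 kb scaffolds, so one chain can join pieces A, C and E while another joins B, D and F. Each sits in the other's gaps, and more BAC ends are unlikely to help. Inbreeding and low duplication make haplotigs unlikely.

Check a few pairs. They should be rich in Ns, share almost no sequence, and have pieces that fit each other's gaps. If they don't fit, look for joins resting on single BACs or repeats, and break those.

Then rescaffold from the original pieces, using shorter links first. Next, align to another melon assembly (even a fragmented draft serves, as its breaks mostly fall elsewhere) and join neighbours supported by at least two unique anchors. Borrow order and orientation, never bases. Only then add BAC links and map positions, checking marker order because borrowing can hide real rearrangements. If ambiguity remains, add long reads, 40 kb fosmid ends or 5 to 20 kb mate pairs.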